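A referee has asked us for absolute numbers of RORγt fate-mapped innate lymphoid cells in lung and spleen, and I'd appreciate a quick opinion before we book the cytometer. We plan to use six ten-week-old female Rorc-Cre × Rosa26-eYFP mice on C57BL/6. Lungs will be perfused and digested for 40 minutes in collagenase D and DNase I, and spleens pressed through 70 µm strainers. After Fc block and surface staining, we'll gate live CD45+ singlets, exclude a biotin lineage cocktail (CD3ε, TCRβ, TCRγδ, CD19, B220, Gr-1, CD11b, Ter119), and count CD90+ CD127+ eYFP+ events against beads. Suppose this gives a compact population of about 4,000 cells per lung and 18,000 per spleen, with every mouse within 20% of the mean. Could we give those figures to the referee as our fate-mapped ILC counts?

The counting itself looks reasonable. Beads give absolute numbers, perfusion reduces blood contamination, and collagenase D is fairly gentle on surface markers. Digestion never recovers every cell, but that just means reporting cells recovered per organ. The CD11b and B220 exclusions might cost you a few ILCs, which is also a matter of stating the gate.

What matters more is what else could be eYFP positive. RORγt is expressed in double-positive thymocytes, so Rorc-Cre permanently labels essentially all αβ T cells. Many are also CD90 and CD127 positive. None of your positive markers therefore separates ILCs from T cells, and the whole distinction rests on the surface lineage stain.

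Is that stain enough? Having CD3ε, TCRβ and TCRγδ in the cocktail sounds redundant, but they all detect the same receptor complex, so a T cell with little surface receptor escapes them together. Taking a typical 20 million T cells per spleen, just 0.09% slipping through would supply all 18,000 events. That doesn't show that they are slipping through, but it shows how little room for error you have. A compact population and agreement within 20% wouldn't reassure me, because a consistent T cell contaminant would produce both.

So I wouldn't give the referee those figures as ILC counts on this panel alone. I am confident that the gate leaves their identity unresolved, although the amount of contamination could prove small. Before the six-mouse run, add intracellular CD3ε in its own channel, using a different clone if needed, and pilot it on lung and spleen from one mouse, with a formaldehyde prefix to retain eYFP. Then count the eYFP-positive events that lack the bright intracellular CD3ε staining of the T cells in the same sample, and report those.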